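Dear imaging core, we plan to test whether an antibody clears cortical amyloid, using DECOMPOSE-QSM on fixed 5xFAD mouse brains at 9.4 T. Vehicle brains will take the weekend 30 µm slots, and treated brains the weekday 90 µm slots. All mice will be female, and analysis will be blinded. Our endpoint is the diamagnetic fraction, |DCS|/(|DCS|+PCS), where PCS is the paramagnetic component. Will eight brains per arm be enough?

Before counting animals, notice that your booking gives each arm its own spatial resolution. When tiny features go unresolved, a fit that sorts signal into positive and negative contributions can favour one side. That error repeats in every specimen, so replication only makes it more convincing.

Most plaques are under 70 µm wide and mainly diamagnetic. Probably because coarse voxels dilute them and undersample their fields, your treated arm would have a lower fraction even with an inert antibody.

Taking a ratio won't protect you, since the components don't shrink together. Between 30 and 90 µm, cortical |DCS| goes down and PCS goes up, resembling amyloid clearance with added iron. Please book both arms at 30 µm, interleaved across weekends. If that is impossible, we'll crop the fine scans' k-space to 90 µm at the same field of view and rerun everything from unwrapping onward, with kernels of equal physical size, although most individual plaques will then be undetectable. Whether eight is enough should be calculated from the between-animal variation in a pilot at the single resolution you choose.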